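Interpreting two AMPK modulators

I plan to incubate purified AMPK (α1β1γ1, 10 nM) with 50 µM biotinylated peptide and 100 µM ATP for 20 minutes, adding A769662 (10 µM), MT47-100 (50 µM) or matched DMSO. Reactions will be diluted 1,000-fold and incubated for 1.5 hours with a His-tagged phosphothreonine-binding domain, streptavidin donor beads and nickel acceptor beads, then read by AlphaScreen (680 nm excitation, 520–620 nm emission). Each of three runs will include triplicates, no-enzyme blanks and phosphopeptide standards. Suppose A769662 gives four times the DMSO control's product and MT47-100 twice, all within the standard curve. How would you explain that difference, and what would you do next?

Both compounds activate α1β1γ1, and A769662 does so more strongly at the concentrations tested. The likeliest explanation is that MT47-100 is a weaker, possibly partial, activator at the same site. I would next run full concentration-response curves for both.

These related compounds act at the pocket between the α kinase domain and the β carbohydrate-binding module. MT47-100 could stabilize the active state less effectively once bound, or it could occupy fewer sites even at 50 µM. One concentration of each cannot distinguish these explanations. A lower plateau would indicate lower efficacy, whereas the same plateau reached at higher concentrations would indicate lower potency.

Compounds can interfere with AlphaScreen by absorbing light, quenching singlet oxygen or disrupting nickel capture. Here, however, the 1,000-fold dilution leaves only 10 nM A769662 and 50 nM MT47-100, far too little for such effects plausibly to produce a twofold difference. Dilution also lowers ATP to 100 nM and peptide to 50 nM, effectively stopping the reaction. The readings therefore reflect product made during the 20-minute incubation.

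Run the curves with matched DMSO and low substrate conversion, then fit the EC50 and maximum activation. If MT47-100 plateaus lower, titrate it against a fixed, activating concentration of A769662. A partial activator competing for the same pocket should pull activity down from fourfold towards its own plateau.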